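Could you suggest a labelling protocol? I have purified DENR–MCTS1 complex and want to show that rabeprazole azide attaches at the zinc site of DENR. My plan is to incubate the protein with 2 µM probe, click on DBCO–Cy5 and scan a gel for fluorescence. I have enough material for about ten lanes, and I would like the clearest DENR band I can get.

Add at least 1 mM N-ethylmaleimide (NEM) together with your probe. You would expect this thiol blocker to compete, but zinc-bound cysteines largely resist it and still capture the probe. Judging from unquantified gels, DENR comes out stronger and sharper, while MCTS1 signal fades.

Label for 10 minutes at room temperature, click with 1 µM dye for 2 hours, and run a non-reducing gel. Whether this beats adding NEM straight after labelling isn't established, so run both, with dye-only controls. In live cells, label first and block afterwards. For your complex, keep early NEM if its band is stronger and cleaner, and otherwise quench promptly.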